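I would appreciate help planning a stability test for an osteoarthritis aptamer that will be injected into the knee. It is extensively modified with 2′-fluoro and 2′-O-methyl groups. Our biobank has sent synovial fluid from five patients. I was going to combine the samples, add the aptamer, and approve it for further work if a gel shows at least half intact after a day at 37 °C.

Keep those five fluids apart. Aptamer half-lives can vary beyond tenfold across human sera, enough to reverse a pass or fail. Whether joint fluid varies as much is uncertain, and pooling would prevent you from finding out.

In every fluid, run your molecule beside a clinically validated one, such as pegaptanib's oligonucleotide with the same PEG status. Take a zero, begin sampling at five minutes, and continue through 24 hours. Provisionally proceed if your half-life equals or beats the comparator's in the most destructive fluid and meets your treatment needs in the rest.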